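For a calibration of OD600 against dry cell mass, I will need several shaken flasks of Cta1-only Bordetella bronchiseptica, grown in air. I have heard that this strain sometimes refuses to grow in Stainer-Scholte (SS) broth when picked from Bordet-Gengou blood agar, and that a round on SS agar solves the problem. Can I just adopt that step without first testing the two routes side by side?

Yes. You have exactly the strain and media for which this is the standard way to begin. Direct transfer can leave the broth with no growth whatever, whereas cells passaged on SS agar grow in it. Once under way with shaking in air, they roughly keep pace with wild type.

Revive your stock at 37°C on Bordet-Gengou agar with 6% defibrinated sheep blood, and wait three days or more, because two may not be enough. Restreak onto SS agar and keep it at 37°C until there are colonies to pick. Use them for a starter in supplemented SS broth, grow it for 18 hours, and dilute into your calibration flasks.

Why the previous plate matters is still a puzzle, though it is unlikely that you would be selecting an additional mutation. A side-by-side test at equal viable inocula is worth the effort when some different mutant fails in broth. For yours, write the SS plate into the procedure and use it every time you go back to the stock.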